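Read quickly, the rescue of enzyme-deficient beetle larvae by a dose of their missing digestive enzyme looks like pure catalysis. But boiled enzyme or unrelated protein also improves survival, probably as accessible nourishment. The true catalytic gap is narrower than it seems, and takes more animals to detect.

Similarly, overexpressing a protein in fly clock cells can redistribute activity between day and night, but so can unrelated proteins, possibly through the cost of making them. Parental controls make none. Both designs measure the whole package and label it as one ingredient.

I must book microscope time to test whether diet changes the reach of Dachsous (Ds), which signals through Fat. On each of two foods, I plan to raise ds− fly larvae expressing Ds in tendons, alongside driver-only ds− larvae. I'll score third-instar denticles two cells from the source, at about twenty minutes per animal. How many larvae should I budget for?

Sample size depends on the contrast, and mine sets an agent against nothing, lumping side effects with function. My driver-only animals are the unsupplemented beetles, or the parental flies. I would size the experiment for an inflated effect, and might mistake a dietary change in background for a change in reach.

Distant rows are known to shift even when Ds is expressed in ft− larvae, which cannot receive its signal. The cause is unknown, so I can't assume that it is constant across foods.

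Each diet therefore needs four genotypes: my two, plus ft− with the same driver and construct, and ft− with driver alone, since the mutants start from different patterns. Five larvae each makes a pilot of forty, or about thirteen hours. Within each diet I'll subtract the ft− change from the ds− change. I'll then use the variance among larvae to book enough time to compare those remainders, allowing that both may be zero.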